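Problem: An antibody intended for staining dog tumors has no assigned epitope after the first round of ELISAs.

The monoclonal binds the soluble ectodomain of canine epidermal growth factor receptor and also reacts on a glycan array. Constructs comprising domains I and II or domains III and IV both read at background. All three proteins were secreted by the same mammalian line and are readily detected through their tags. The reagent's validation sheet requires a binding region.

Interpretation: It is tempting to conclude that the epitope bridges the two halves. That is possible, but a glycan-reactive antibody can fail on a large fragment and bind well to a single domain within it. Using one cell line does not prevent this, and tag detection shows only that protein is present.

First action: Obtain domains I, II, III and IV separately, from stock where available. Titrate all four alongside both halves and the ectodomain. Use the antibody in its native isotype, and include control antibodies against each domain, preferably two with different epitopes.

If a domain binds, proceed as follows.

1. Confirm that sugars matter. Run untreated, mock-incubated, PNGase F-treated and denatured, reduced antigen together. Signal that tolerates denaturation but declines on digestion supports glycan recognition. Check that digestion was complete before interpreting any remainder.
2. Identify the class. Express the antigen in GnTI-deficient cells and verify the decrease in mass. Poorer binding implicates processed glycans, whatever the array suggested.
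3. Eliminate each N-glycosylation site in the domain, one per construct, without skipping complex-type sites. Score each as its area under the titration curve divided by that of wild type. Low scores suggest contacts, and high scores may mean a shielding glycan was removed. Check candidates against site-specific mass spectrometry data.
4. Return to the whole ectodomain. Test the candidate knockouts individually and in combination, plus a deletion of the region. This is essential because a free domain can bind through sugars that the antibody does not need on the receptor. Unaltered binding suggests an incidental interaction or compensation by other sites.

If no domain binds, make the site knockouts directly in the ectodomain.

Reporting: Without confirmation in step 4, list only isolated-domain binding and a probable glycan contact. Positive domains within negative fragments are documented for few antibodies, so only your own panel can show whether this is such a case.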